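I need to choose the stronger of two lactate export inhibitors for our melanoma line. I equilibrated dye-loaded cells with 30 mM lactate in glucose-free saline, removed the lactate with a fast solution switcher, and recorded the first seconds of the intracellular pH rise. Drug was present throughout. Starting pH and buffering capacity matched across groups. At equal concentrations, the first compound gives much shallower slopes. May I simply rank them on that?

The usual approach is to rank inhibitors by how far they reduce efflux, and its flaw appears when efflux comes from hours of glycolysis. Lactate then rises to offset the block, or acidification cuts production, so output stops reflecting transport.

Neither problem applies to your recordings. You imposed the same lactate load at the same starting pH and took initial rates. With driving force and buffering equal, the slope is proportional to permeability, so yes, rank them directly.

Fit a line to the same early window of each trace, and calculate inhibition as 1 − (treated slope/vehicle slope). Average the cells within each coverslip, then compare the compounds across independent days. If the difference holds, choose the first compound as the stronger export inhibitor at that concentration. For IC50 values, repeat the same protocol over a dilution series.

Whether that inhibition also lowers long-term glycolysis is a separate matter, on which experience differs between laboratories. Check it in your melanoma cells if the project later depends on it.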